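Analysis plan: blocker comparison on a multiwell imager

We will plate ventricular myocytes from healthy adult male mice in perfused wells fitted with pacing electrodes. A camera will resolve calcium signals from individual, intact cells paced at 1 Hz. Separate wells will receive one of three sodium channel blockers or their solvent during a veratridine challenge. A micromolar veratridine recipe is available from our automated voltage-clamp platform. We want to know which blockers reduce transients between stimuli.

**Challenge dose.** The starting concentration will be 20 nmol/L veratridine. In intact myocytes from healthy adult male mice at this pacing rate, that amount elicits unpaced transients within minutes, and sodium channel blockers reduce them. The platform recipe was chosen for measuring current, and the dose that disturbs a beating cell need not match channel-level potency. Higher doses appear to cause irreversible calcium overload and hypercontracture, so transferring the recipe could leave a whole plate beyond rescue.

**Dose check.** The concentration at which overload begins is not established. Before any use of the platform dose in the main experiment, a few cells in separate wells will receive that dose, 20 nmol/L or vehicle. They will come from the same isolations and be followed for the entire protocol duration. We will tabulate both unpaced events and hypercontracted cells.

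**Eligibility.** Only cells with regular paced transients and no unpaced events at baseline will enter the analysis.

**Acquisition.** Calcium will be imaged at 20 Hz, with stimulus times saved. Each well will be recorded at baseline, in veratridine, and in veratridine plus its assigned blocker or solvent. A final period will remove the blocker while veratridine continues. Every treatment will be superfused for longer than two minutes.

**Outcome.** For each cell, we will count peaks that do not coincide with a stimulus during the final 50 seconds of each period. The change on adding a blocker will be compared with the change in solvent wells. We will also report whether events return on blocker removal. A fall in counts will be described as suppression of unpaced events, since it does not by itself demonstrate selective block of late sodium current.

**Decision rule.** Full plates will run at 20 nmol/L if it sustains events above vehicle with cells surviving. Otherwise, we will adjust the dose against those same two outcomes and then fix it for all wells.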